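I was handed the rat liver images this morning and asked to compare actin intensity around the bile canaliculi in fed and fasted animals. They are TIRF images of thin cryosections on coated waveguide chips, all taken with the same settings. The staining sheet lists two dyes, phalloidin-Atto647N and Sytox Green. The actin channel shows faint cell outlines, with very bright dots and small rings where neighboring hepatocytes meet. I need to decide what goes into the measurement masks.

Waveguide TIRF lights only about 150 nm above the chip, so surface deposits of label can look like intense actin. I would expect such spots if phalloidin had shared a section with CellMask. These sections received only phalloidin and a nuclear dye, which combine cleanly, so that cause is absent. The dots and rings also sit between hepatocytes, where actin-rich canaliculi belong. I see no reason to discard them or restain. I will include them in the masks, subtract local background and compare intensities by animal as usual.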